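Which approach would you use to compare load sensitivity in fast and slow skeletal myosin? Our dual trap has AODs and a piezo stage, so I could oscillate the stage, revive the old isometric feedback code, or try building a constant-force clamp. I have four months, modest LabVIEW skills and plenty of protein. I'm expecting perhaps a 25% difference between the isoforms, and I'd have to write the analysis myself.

I'd oscillate the stage, using harmonic force spectroscopy. Attachments sample different loads automatically, there is no feedback to tune, and you can follow the standard analysis for the method. Start around 100 to 200 Hz and 30 to 50 nm amplitude, measuring the actual stage motion. Detect binding from bead amplitude and phase, then fit lifetimes by maximum likelihood, correcting for oscillating load and missed short events.

The main risk is fast myosin, whose attachments at saturating ATP may last only a millisecond or two, less than one cycle. Test it in the first fortnight, and cool both isoforms to the same temperature if needed. Lowering ATP also lengthens events, but then you increasingly measure the load dependence of ATP binding instead of ADP release, so use at least two concentrations.

To resolve 25%, plan initially on 10 to 15 molecules per isoform with several hundred events each, across two or more preps. Alternate isoforms within days and bootstrap by molecule. Simulate that design first to check that your code recovers the difference.

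Revive the isometric clamp if your stage is too slow or you mainly want resisting loads, though it also struggles with brief events. If you do, check whether brief covariance spikes split attachments with your isoforms, which could flatten the load dependence. If so, before filtering events, merge across gaps shorter than twice the covariance window in which motor-bead force does not return to baseline. An ultrafast constant-force clamp handles brief events best, but with four months I'd use a collaborator's.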